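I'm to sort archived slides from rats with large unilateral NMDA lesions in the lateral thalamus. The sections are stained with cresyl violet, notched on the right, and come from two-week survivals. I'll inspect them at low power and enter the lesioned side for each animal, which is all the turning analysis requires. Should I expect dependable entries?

I'll be identifying damage with a stain that also shows the cells responding to it. Such cells can camouflage a lesion's margins, and glia may well make these lesions look too small. But that affects where I would draw an edge. It cannot transfer damage to the opposite hemisphere, so my entries should be sound.

Volume would be a different job. This kind of tracing can give half the NeuN figure, and less after long survival, while one-hour T2 scans at 7 T, though good at detecting success, can give five times too much. Labs report mixed results, so anyone wanting sizes should check locally. I only need left or right. I'll use the existing slides, find the damaged side, check it against the notch and record it.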